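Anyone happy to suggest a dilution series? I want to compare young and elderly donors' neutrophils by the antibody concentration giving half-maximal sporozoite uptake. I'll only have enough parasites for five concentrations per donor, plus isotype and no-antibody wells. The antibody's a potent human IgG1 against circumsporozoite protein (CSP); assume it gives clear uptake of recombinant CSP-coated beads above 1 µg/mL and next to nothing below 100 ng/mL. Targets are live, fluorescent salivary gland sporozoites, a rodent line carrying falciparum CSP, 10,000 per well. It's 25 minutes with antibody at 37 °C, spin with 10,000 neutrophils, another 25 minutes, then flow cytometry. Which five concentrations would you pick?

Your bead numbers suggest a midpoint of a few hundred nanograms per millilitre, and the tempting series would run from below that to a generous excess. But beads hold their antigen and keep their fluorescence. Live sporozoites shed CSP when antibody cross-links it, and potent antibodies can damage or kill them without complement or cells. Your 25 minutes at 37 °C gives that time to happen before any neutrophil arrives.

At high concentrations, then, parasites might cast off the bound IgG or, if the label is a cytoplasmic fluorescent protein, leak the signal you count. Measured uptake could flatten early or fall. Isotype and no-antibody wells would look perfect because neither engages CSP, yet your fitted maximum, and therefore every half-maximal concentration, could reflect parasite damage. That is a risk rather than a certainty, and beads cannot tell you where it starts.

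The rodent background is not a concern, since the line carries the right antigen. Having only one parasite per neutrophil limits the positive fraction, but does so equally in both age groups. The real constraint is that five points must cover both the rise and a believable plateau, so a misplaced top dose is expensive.

A misplaced bottom dose is just as costly, because five saturated wells give no midpoint. Is there any reason the rise should begin where it does on beads? Native CSP differs from coupled protein in density and arrangement, as well as being shed, so the curve could move either way. I can't reason out which way, or how far.

Experimental results with potent anti-CSP antibodies, though sparse, point well downward. Live sporozoites can be efficiently opsonized and phagocytosed at a few nanograms per millilitre, where beads show next to nothing. Better Fc clustering on the native coat is one possible explanation. The actual midpoint is unknown, so any series is an extrapolation from that finding.

I would use 0.2, 1, 5, 25 and 125 ng/mL, with the isotype at the top concentration and the same volume in every well. This also lessens the risk of damaging the parasites. Run one donor first and compare the wells with the no-antibody control. Go lower if they are all equally high, extend upward if uptake has not levelled off, and then fix the series for both age groups.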